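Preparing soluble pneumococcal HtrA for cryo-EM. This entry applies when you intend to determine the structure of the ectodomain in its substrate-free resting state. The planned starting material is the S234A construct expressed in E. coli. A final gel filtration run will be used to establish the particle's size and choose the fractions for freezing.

1. Purify intact, active wild type as well. It is monomeric, while S234A forms hexamers alongside monomers even without added substrate.
2. Size both on one calibrated column in grid buffer, at matched loads spanning your freezing concentrations, so that differences reflect the proteins.
3. Confirm uncertain masses by light scattering, because the textbook trimer is no guide here.
4. Assign the resting state from the wild type, however attractive the larger particle looks for imaging. If you solve the hexamer, present it as an assembly of the S234A mutant.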